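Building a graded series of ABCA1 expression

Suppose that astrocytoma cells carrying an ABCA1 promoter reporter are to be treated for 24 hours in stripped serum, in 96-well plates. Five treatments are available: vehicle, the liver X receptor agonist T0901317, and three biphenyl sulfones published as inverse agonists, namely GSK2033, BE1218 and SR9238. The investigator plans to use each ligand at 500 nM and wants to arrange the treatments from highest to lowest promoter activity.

The provisional order is T0901317, then BE1218, then vehicle, with GSK2033 and SR9238 below baseline. Published labels would misplace BE1218, which acts here as a partial agonist despite its resemblance to the two suppressors. This assignment has slender support and conflicts with earlier reports, so establish the order yourself.

1. Obtain a concentration-response curve for every ligand under your culture conditions, including 500 nM and vehicle controls.
2. Convert signals to 100 × (compound − vehicle)/(T0901317 maximum − vehicle), retaining the sign. Full agonists level off near 100, partial agonists at lower positive values, and suppressors below zero.
3. Order treatments by their values at 500 nM. Leave unranked any that replicate error cannot separate.
4. Seek support from TR-FRET measurements of SRC1 coactivator recruitment. Potency at LXRβ is a better guide to cellular ABCA1 potency than potency at LXRα, although complete recruitment need not mean complete induction.
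5. Verify endogenous ABCA1 expression and cell survival.

Describe the lowest treatments simply as suppressors. Even in stripped serum, they may be antagonising endogenous sterols, so inverse agonism remains unproven.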